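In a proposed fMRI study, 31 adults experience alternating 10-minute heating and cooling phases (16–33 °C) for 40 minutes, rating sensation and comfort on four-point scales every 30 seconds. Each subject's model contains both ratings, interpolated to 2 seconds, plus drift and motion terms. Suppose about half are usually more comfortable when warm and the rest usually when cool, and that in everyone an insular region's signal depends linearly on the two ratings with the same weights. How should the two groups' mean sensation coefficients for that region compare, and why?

Let's write the signal as a times sensation plus b times comfort, plus drift and noise. Sensation and comfort correlate positively in our warm-preferring group and negatively in the other. If we fitted sensation alone, it would absorb some of b, with opposite signs in the two groups. But we fit both, so its coefficient measures sensation with comfort held fixed, and its expected value is a whichever way they correlate.

Now suppose we found a group difference despite clean motion and residual checks. We would first suspect that the software had orthogonalised comfort against sensation. That hands their shared variance to sensation and restores the opposite biases without changing the fit at all. It could be a large effect, but nothing in our plan calls for it, and we can simply confirm that it is off.

We might next suspect the coarse ratings. If the insula followed a finer feeling of comfort than four points capture, the missing part could leak into sensation, again with opposite signs. That would need a substantial comfort weight and considerable rating error. Here, though, we have supposed that the signal depends on the ratings themselves, so this route is closed.

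Finally, we have only two 20-minute cycles, so correlated ratings and drift terms may leave little independent variation. That widens our errors without shifting the expected coefficients. We should keep the drift model slow, since a usual 128-second high-pass filter would remove most of the effect, and flag anyone whose ratings are perfectly collinear, since their weights cannot be separated.

So we expect the two groups' mean sensation coefficients to be the same in sign and size, apart from sampling noise, provided we keep the ratings in common units. Preference changes how the predictors covary, and hence the raw response to warming, but the joint model recovers the same underlying weight.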